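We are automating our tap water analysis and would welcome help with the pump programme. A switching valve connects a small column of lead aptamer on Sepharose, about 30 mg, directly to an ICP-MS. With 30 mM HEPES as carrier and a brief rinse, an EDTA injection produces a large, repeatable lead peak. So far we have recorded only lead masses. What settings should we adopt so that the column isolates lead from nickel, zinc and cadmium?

Change the carrier first, to unbuffered 5 mM MgCl₂ at pH 6.0. Dilute HEPES allows immobilised DNA of any sequence to trap divalent ions, whether in a cartridge or on line, so your peak says little about selectivity. Magnesium chloride curbs that trapping.

Programme 5 mL of conditioning, a 1 mL injection matched to the carrier in magnesium and pH, and a 5 mL rinse, all at 4 °C. Resist trimming the rinse for throughput. Next, deliver three 250 µL plugs of room-temperature 1 mM EDTA, pH 6.0, parking each on the column for seven minutes.

Record all the metals throughout the cycle, then repeat with a poly-T column. For 30 ng of each, reasonable targets are about 80% of the lead eluted from the aptamer, about 10% from poly-T, and only minor amounts of the three competitors. Extend the rinse if the control peak stays large.

Those targets are for cartridges, so confirm them on your manifold with standards and spiked tap water. Copper from plumbing will still coelute.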